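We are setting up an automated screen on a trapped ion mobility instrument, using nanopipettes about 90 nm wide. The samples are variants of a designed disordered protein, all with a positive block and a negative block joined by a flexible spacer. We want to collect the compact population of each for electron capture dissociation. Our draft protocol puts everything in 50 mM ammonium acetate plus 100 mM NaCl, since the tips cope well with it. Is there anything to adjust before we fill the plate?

Lower the ionic strength first, by dropping the NaCl and aiming for roughly 20 mM ammonium acetate. Work it out as I = ½Σcᵢzᵢ², summing concentration times squared charge for all ions, volatile ones included. Your draft comes to 150 mM. The tips tolerate that, but it can shield the blocks from each other and remove most of the compact population. The opened chains emerge larger and more highly charged, whichever analyser follows. Sodium sticking to the ions offers little compensation.

Next, inspect each variant's charge pattern. The prediction applies where opposite blocks attract. A variant dominated by like-charge repulsion could shrink in salt, as could one that folds or binds a metal specifically.

If you want to try another buffer, give it its own comparison. Tris-HCl may shift the ensemble towards compact forms and phosphate towards open ones, for reasons that the ionic strength sum misses.

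Run a replicated pilot with matched tips and the same soft source and trapping conditions throughout. Make the mobility window cover every charge state. Convert to collision cross sections, normalise each state's distribution by its area, and combine them in proportion to their spectral intensities. Judge conditions by the overall mean and compact share, because one state can look unchanged while losing much of its population. Then target a bright, low-charge ion that actually falls in the compact mobility range.

Include a folded protein of comparable mass, which should not swell with salt, and compare peaks carrying different numbers of sodium ions, which should have similar cross sections. Both outcomes suggest a solution effect. Diffusion NMR, if you have enough sample, or a coarse-grained salt series provides an independent check.

The pilot matters because the evidence comes from just one disordered protein and does not cover downstream activation. Treat these kinetically trapped ions as indicators of changing populations, without assigning exact solution structures.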